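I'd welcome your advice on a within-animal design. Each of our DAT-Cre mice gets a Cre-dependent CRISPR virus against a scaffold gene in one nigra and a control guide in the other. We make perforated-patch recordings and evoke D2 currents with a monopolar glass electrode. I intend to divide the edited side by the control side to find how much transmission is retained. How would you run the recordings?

Pairing hemispheres won't remove the D2 current driven by unedited norepinephrine fibers near your electrode. Though modest on the control side, it could approach half the edited side's signal and exaggerate retention.

On both sides, record a baseline, then inhibit those fibers with eight minutes of the α2 agonist UK14,304 at 1 µM. Take the mean of three stable responses. Check that eight minutes of 1 µM idazoxan reverses the drop, which rundown would not allow. Build your edited-to-control ratio from the amplitudes in UK14,304, keeping hemispheres paired when you bootstrap mice.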